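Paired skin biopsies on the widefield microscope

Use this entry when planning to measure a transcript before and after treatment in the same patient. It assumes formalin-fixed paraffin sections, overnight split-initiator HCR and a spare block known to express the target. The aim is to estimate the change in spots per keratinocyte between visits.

1. Amplify adjacent spare sections overnight with each hairpin at 6 or 60 nM. The customary 60 nM can raise counts with nonspecific spots, and pairing biopsies does not show how many.
2. Include probed and unprobed sections at both strengths, since the latter reveal what appears without any probe.
3. Match quenching and exposure throughout, so that the counts are comparable.
4. Assess 6 nM first, as it may cut background at no cost to detection. Use it for both visits if real spots remain and false ones decrease or stay sparse.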